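Flies carrying the classic deletion in the receptor gene draper still prune most developing neurons normally, as though another receptor helped. But this supposed null makes some protein, and a true null disrupts pruning consistently. Something counted as absent can leave enough behind to do the job.

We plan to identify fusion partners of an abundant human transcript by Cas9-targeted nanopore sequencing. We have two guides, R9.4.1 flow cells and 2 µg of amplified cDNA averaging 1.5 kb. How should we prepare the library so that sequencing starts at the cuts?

The customary preparation counts dephosphorylated ends as dead, and partial disabling matters when the survivors are plentiful. Like the fly's leftover protein, the cDNA's many 3′ hydroxyls remain. They apparently join adapters that deliver no insert, tying up over half the pores, so rarer fusions could be missed. More phosphatase cannot remove them. Prepare the library as follows.

1. Block the ends with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL for two hours at 37 °C. Heat-inactivate and bead-purify.
2. Dephosphorylate, inactivate the phosphatase, and cut.
3. Digest the bound Cas9 with thermolabile protease, for about fourfold more data, then inactivate the protease.
4. Add dA tails, ligate, clean and load. Confirm that adapter occupancy is near zero over the first 30 minutes.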